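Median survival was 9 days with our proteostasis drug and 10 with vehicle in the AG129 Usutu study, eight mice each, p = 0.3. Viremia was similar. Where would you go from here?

I wouldn't repeat this study or drop the drug yet. Eight mice per group can miss a modest benefit, but neither survival nor viremia hints at one. The one-day difference isn't evidence of harm either.

First, consider whether the drug needs interferon, since AG129 mice lack both type I and type II receptors. A host-directed drug may need them even when its mechanism seems unrelated, though that's only a possibility until tested. Compare its log titer reduction in wild-type and AG129 bone marrow-derived macrophages, with viability alongside, making sure both support replication. If it works only in wild-type cells, your result is inconclusive. Confirm with receptor blockade, since the backgrounds also differ, then move to interferon-competent primary human cells or suckling mice, as ordinary adults largely resist Usutu. If it fails in both, suspect a species or cell type difference.

The other main suspect is inadequate exposure. Run a small PK and tolerability study in uninfected mice, with about three per time point at 0.5, 2, 8 and 24 hours, and compare unbound plasma and brain concentrations with your cellular EC90. Measure a target engagement marker too, such as Hsp70 induction for an Hsp90 inhibitor. If levels fall short, change the formulation, route or frequency. Look at the existing weight curves as well, because earlier loss in treated mice would suggest that you have little room to increase the dose.

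Any banked brain or spleen is worth assaying now, as viremia can miss tissue effects. I'd run another efficacy study only with a specific fix, starting treatment at infection and including a positive control such as favipiravir. If tolerated doses already engage the target and the drug works in both genotypes, I'd shelve the compound for Usutu.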